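The purpose of a pyrophosphate exchange assay is to match peptide-building enzymes with their amino acids. Its signal arises only when the activation reaction is undone. Some competent enzymes remain silent, probably because they hardly perform that backward step, and so risk being written off.

In worms, two inducible genes serve to report on the regulator DAF-16. Both can stay flat in a sensory mutant whose long life requires DAF-16, while repressed targets fall. The explanation is unknown. What the cases share is a test narrower than the activity it stands for.

**Worked example**

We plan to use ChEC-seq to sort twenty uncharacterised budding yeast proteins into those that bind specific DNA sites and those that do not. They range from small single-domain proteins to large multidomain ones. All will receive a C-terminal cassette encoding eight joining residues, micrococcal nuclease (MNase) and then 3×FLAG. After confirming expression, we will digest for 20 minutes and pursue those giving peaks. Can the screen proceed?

Candidates are being rejected for lacking one downstream effect. Such a rule undercounts, since it selects for the ability to produce that effect as well as for the activity itself. Cleavage stands to binding as the backward reaction does to activation, or reporter induction to DAF-16 function. With only eight residues, cleavage can vanish, probably when the protein holds its tagged end away from DNA. Real binders could be discarded despite convincing immunoblots.

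Unlike the enzyme and worm assays, this one can be improved by rearranging the probe. Move 3×FLAG between protein and MNase, making a linker of about 33 residues. The shorter design promises neither finer cuts nor orientation, which is better sought by choosing the terminus closest to DNA. Timing is a separate matter, since it is disputed whether late, poor-motif peaks represent binding. Call sites and any orientation from a sample taken about 30 seconds after calcium, and validate such late peaks independently.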